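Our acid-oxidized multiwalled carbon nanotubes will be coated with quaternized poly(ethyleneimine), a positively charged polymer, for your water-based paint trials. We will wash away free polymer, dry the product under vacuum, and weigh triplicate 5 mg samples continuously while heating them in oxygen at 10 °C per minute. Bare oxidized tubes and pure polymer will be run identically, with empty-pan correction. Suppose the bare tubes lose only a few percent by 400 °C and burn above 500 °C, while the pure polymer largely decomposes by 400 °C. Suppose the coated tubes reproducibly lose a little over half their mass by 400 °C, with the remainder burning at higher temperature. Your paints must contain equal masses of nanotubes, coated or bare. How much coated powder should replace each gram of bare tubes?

Taken at face value, losing a little over half the mass means slightly more polymer than nanotube, so we would use about 2.1 g of powder per gram of bare tubes. Balance drift cannot upset that, since tens of micrograms are trivial beside a 2.5 mg loss. Retained water or leftover polymer char might shift the composition by several percentage points, which is also modest.

But could washed tubes hold that much polymer? Multiwalled tubes typically offer around 200 square metres per gram, and a highly charged polymer adsorbs at roughly one milligram per square metre before repelling further chains. That gives 0.2 g per gram of tubes. Charge balance gives a similar answer, because one or two millimoles of acid groups per gram, paired with polymer at roughly 200 g per mole of charge, binds 0.2 to 0.4 g. We would thus expect about 15 to 30% polymer. The apparent loading is three to five times higher per gram of tubes, so some of the early loss may be carbon.

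The separate controls cannot exclude this, because neither has polymer burning against nanotube walls. One milligram of polymer can release about 20 J in oxygen, while the whole sample needs only about 0.5 J to warm by 100 degrees. Even if most heat escapes, local ignition is plausible, and reactive decomposition products could also attack the oxidized walls. This would repeat well across triplicates and could leave sturdier tubes to burn later. If the powder is really 75% nanotubes, using 2.1 g would deliver nearly 60% too much.

The replacement mass cannot be fixed from these curves. We think 2.1 g is probably too high, and expect nearer 1.2 to 1.4 g, though only as a rough estimate. Before mixing paint, we should measure nitrogen by combustion analysis in the dried bare tubes, polymer and coated powder, calculate the polymer fraction, and use one gram divided by the remaining nanotube fraction.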